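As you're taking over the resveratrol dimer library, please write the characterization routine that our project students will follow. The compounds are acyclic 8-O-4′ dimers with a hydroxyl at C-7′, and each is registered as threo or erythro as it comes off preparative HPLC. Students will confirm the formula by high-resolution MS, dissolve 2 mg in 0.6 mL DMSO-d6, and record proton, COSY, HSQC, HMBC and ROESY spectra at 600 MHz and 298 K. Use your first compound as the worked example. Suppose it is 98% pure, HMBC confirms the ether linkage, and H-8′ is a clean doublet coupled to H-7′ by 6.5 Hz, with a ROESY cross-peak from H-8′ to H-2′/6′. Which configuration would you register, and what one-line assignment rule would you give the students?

The formula, purity and HMBC establish the constitution, but none distinguishes threo from erythro. Overlap or hydroxyl coupling is unlikely to have distorted the 6.5 Hz splitting, since H-8′ is a clean doublet. The ROESY cross-peak adds little, because H-8′ can approach H-2′/6′ in accessible rotamers of either diastereomer.

The assignment would therefore rest on the familiar rule that a coupling of roughly 7 to 8 Hz means threo and one of roughly 3 to 5 Hz means erythro. A coupling in an acyclic chain reports a rotamer average, however, and that rule relies on a preference supported by hydrogen bonding between the 7′ hydroxyl and the ether oxygen, typically in chloroform. DMSO competes for that hydroxyl, and these dimers carry an aryl group at C-8′ where ordinary neolignans carry a smaller substituent. The two isomers' couplings could converge or even change order. An intermediate 6.5 Hz may well belong to threo, but nothing yet shows that erythro would give anything different. A whole library could be labeled consistently and wrongly without one spectrum looking suspicious.

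The cheapest test is to record the other diastereomer under identical conditions, recovering it from the HPLC run or making it by oxidation and reduction at C-7′. Similar couplings would dispose of the rule at once. Clearly different couplings would make it usable for close analogs, once a crystal structure of one member or a derivative establishes which is which. Simply changing to chloroform is less attractive, because free polyphenols are likely to dissolve poorly and the effect of the extra aryl group would remain untested.

The present data are, with high confidence, insufficient for either label. The first compound should be registered as “relative configuration unassigned, J(7′,8′) = 6.5 Hz, DMSO-d6, 298 K,” with its retention time. The students' rule should read: “Assign threo or erythro only when both diastereomers, measured under identical conditions, differ clearly and match a closely related pair of independently established configuration; otherwise register as unassigned.”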